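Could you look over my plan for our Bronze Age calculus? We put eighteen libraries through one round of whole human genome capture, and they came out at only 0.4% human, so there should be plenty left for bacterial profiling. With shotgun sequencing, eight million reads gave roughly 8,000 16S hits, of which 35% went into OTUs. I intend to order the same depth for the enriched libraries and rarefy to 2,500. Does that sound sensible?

Copying the shotgun order would promise 2,800 assigned reads and could deliver about 1,400, so rarefying to 2,500 might discard most of your samples. Even when calculus stays overwhelmingly nonhuman and its 16S hits stay plentiful, capture can leave those hits about half as likely to enter an OTU.

Forecast with captured 16S hits × shotgun assignment rate × a retention factor, initially 0.5. At sixteen million reads, that is 16,000 × 0.35 × 0.5 = 2,800, so request a quote for that depth.

Before committing, sequence a handful of the enriched libraries and analyze them exactly as you did their shotgun counterparts. Track hit frequency and assignment separately. Divide the new assignment rate by the old one and substitute that for my 0.5, which has limited backing. Confirm that duplication leaves room for deeper sequencing, and examine rejected hits for host DNA, low complexity, and chimeras.

Finally, let the assigned counts set your rarefaction depth and compare the pairs there. I would expect the phyla to agree, but test anything finer separately.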